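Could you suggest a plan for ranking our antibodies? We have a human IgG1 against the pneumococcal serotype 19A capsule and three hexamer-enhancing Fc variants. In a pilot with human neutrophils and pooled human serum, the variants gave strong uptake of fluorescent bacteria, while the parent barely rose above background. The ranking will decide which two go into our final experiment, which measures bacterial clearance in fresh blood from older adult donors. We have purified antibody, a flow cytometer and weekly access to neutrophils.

Rank them in human serum, as you have started to do.

A pattern like yours needs caution when the antibodies are headed for mice. A wild-type IgG1 that looks nearly inactive with human complement can work with mouse complement and protect animals, so a human screen may overstate a variant's lead. Such projects need 2.5% serum from the recipient strain in the screen, with its own heated control. Your final experiment is in human blood, however, so your pilot already uses the relevant complement. Mouse serum would not help you choose.

1. Confirm that all four antibodies bind the bacteria equally, so that differences in uptake can be attributed to the Fc changes.
2. Titrate each one twofold from about 8 µg/mL in 2.5% pooled human serum depleted of IgG and IgM. Continue until the variants' signals fall toward background.
3. Include wells with no antibody and with an irrelevant IgG1. Also run every candidate in serum heated at 56°C for 30 minutes, which should abolish complement-dependent uptake.
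4. Opsonize the fluorescent bacteria for 20 minutes at 37°C. Add one neutrophil per ten bacteria, shake for 30 minutes, and fix.
5. Record mean neutrophil fluorescence and keep the raw values. Check by confocal microscopy that the bacteria are inside the cells.
6. Choose an uptake level on the rising part of the curves. Divide the parent concentration that reaches it by the variant concentration that reaches it. If the parent never gets there, use its highest tested concentration and report a lower bound.
7. Confirm the leaders in 5% normal human serum, which contains natural antibodies, as your donors' blood will.

Take forward the two that reach the chosen uptake at the lowest concentrations and hold up in normal serum. You can read the parent's weak curve at face value for these human assay conditions.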